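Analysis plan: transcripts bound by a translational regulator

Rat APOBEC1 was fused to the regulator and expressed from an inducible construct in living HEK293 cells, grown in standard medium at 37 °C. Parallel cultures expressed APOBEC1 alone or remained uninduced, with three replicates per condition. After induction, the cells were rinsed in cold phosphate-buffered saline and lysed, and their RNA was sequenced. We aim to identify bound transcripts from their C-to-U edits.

Analyze the libraries as collected, using the standard comparison with APOBEC1 alone. We will align reads, exclude genomic variants and sites edited in uninduced cells, and calculate T/(C+T) on the sense strand at adequately covered positions. We will retain clusters present in all three replicates and enriched over the enzyme-only control, allowing for expression differences. We will then test for enrichment of the regulator's known motifs or targets.

Buffer composition becomes a concern when purified APOBEC1 fusion must edit in a tube or fixed sample. There, 75 mM NaCl or cooling to 25 °C can abolish the Sanger signal, so editing is run at about 20 mM NaCl and 37 °C. Reports differ between laboratories, and anyone using purified protein should check it across several salt concentrations.

Our fusion acted inside living cells, where APOBEC1 fusions edit at normal intracellular salt levels. The cold rinse came after the edits had formed and cannot remove them. No low-salt incubation or correction is needed, and we will confirm activity by comparing induced with uninduced cultures.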